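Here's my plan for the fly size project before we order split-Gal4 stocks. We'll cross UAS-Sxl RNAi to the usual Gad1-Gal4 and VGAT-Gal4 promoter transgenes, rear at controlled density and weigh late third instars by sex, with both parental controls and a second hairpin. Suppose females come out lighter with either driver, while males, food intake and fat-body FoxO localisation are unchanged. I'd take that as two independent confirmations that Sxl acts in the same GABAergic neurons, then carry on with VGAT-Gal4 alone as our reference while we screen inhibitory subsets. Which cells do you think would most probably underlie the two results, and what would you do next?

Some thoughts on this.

Lighter females with unchanged males would fit a loss of Sxl function, and the second hairpin, parental controls and controlled density make off-target knockdown, background and crowding unlikely. I would believe the phenotype. What I doubt is whether the two drivers produce it through the same cells.

Both are promoter fragments, which can miss some GABAergic neurons and include cells of other types. Body weight integrates many inputs, so knockdown in two separate populations could give the same result. Which unintended cells could plausibly change growth? The insulin-producing cells of the brain are my first candidate. There are only about seven per hemisphere, easily overlooked in a broad expression pattern, and they strongly influence size.

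Do the other measurements exclude them? Normal food intake argues against a feeding defect. Unchanged fat-body FoxO argues against a large fall in systemic insulin signalling, but it is a snapshot of one tissue. It could miss a modest or earlier change, or an effect of another secreted product. The insulin-producing cells therefore remain possible, and that matters most for VGAT-Gal4, since making it the sole reference could send the whole screen after the wrong class of neuron.

My working expectation is that the results reflect different populations, with Gad1-Gal4 acting through GABAergic neurons and VGAT-Gal4 acting at least partly through insulin-producing cells. That assignment is tentative, although I am confident that matching weights alone would not establish shared cells.

Before ordering split-Gal4 stocks, I would cross each driver to a nuclear reporter and stain early and late larval brains for Dilp2. I would then repeat both knockdowns with Gal80 expressed in the insulin-producing cells. If female weight recovers with VGAT-Gal4, I would drop it as the inhibitory reference. If the effect persists with both drivers, I would proceed with the subset screen.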